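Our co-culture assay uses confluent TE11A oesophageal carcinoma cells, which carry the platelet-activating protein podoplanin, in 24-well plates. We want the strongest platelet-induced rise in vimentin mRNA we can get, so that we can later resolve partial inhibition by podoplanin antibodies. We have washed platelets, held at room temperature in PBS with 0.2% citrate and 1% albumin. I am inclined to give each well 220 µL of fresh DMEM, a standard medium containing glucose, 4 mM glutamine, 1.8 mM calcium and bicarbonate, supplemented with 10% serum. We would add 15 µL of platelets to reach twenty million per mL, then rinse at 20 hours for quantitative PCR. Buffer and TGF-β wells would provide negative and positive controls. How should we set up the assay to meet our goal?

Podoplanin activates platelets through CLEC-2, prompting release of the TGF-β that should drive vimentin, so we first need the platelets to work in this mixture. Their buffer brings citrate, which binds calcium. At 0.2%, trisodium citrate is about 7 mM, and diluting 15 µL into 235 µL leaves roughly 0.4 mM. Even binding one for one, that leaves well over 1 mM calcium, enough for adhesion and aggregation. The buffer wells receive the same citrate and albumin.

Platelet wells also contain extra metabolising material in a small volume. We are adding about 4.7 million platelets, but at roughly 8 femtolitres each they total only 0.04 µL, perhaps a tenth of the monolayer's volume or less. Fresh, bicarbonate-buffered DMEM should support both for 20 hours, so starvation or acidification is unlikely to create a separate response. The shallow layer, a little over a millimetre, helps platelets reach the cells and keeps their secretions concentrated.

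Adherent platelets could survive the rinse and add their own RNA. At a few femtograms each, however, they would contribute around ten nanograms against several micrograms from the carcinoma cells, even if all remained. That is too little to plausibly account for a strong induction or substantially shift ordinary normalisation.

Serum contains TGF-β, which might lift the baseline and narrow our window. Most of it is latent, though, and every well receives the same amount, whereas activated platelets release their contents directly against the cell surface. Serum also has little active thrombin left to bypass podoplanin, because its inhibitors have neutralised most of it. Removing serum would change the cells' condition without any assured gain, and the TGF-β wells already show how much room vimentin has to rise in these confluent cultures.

That suggests the assay will work, but we want the strongest response. The platelets are held in citrate to keep them quiet, so what happens when they suddenly meet millimolar calcium? They might activate before reaching the monolayer, or calcium might simply help them respond on arrival. The recipe cannot tell us which.

The deciding information is empirical: binding most of DMEM's calcium can strengthen platelet-induced vimentin expression. About 2 mM EGTA tends to help, whereas more than 3 mM can nearly abolish induction. Premature activation is only the suspected explanation, and the evidence is thin.

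We should keep the dose and 20-hour harvest, but add EGTA immediately before the platelets, starting with about 4.8 µL of 100 mM stock in 240 µL. On the first plate, test 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and TGF-β. Choose the strongest platelet response that leaves attachment and both controls unchanged. We are moderately confident of a gain, and less sure of the exact optimum.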